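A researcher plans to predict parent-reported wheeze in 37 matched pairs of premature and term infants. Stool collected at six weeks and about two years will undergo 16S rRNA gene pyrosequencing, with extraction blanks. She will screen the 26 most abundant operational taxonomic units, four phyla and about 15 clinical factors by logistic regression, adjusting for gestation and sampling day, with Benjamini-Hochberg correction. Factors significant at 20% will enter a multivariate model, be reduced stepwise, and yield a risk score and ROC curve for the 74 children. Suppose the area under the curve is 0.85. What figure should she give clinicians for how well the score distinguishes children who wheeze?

The 0.85 describes children whose outcomes chose both the predictors and their weights. A clinician's next patient has no such advantage. Chance associations that raise the score here will not recur, so these errors accumulate in the model's favour.

The effect is likely to be large. There are about 45 candidates, more if both stool ages are screened, and at most 37 children in the smaller outcome group. A noise variable has an AUC standard error of roughly 0.07, so the best few can each reach about 0.65 and combine into something impressive. Benjamini-Hochberg correction at 20% limits false selections, but does not undo inflated coefficients or stepwise fitting. Optimism of roughly 0.1 or more is plausible, whereas blanks and matching address different errors.

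The sample is also half premature by design. If prematurity predicts wheeze, that mix supplies discrimination that would shrink in a clinic seeing only preterm or mostly term infants.

She should not give 0.85 as expected performance. She should repeat the entire screening, selection and fitting process within bootstrap samples or repeated cross-validation, keeping pairs together, and report that corrected AUC with its interval. Roughly 0.65 to 0.75 would be unsurprising, but the actual figure requires this calculation, and clinical use requires an independent cohort.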